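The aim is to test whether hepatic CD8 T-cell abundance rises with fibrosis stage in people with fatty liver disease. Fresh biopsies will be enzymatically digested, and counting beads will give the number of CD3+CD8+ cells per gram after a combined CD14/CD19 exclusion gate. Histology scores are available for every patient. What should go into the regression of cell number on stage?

Start from what the gate records. Let T be a patient's CD8 count and f the fraction of those cells carrying CD14. In human liver these include genuine single T cells that produce cytokines strongly. Excluding them gives:

observed count = T × (1 − f)

log(observed count) = log(T) + log(1 − f)

A constant f would move only the intercept of a regression on log counts. But f varies by donor, typically falling just short of a tenth in fresh digests and sometimes nearing half. That adds noise, and it would bias the slope if f tracked fibrosis. You cannot recover f from a channel shared with CD19, or borrow a value, since results vary between laboratories.

It follows that CD14 must be recorded separately. Block Fc receptors and count live, lymphocyte-sized CD45+CD3+CD8+ strict singlets lacking CD4, CD19 and CD56. Check f in your biopsies against a CD14 fluorescence-minus-one control, comparing counts with and without positive events. Then fit the regression to T, the count with those cells included.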